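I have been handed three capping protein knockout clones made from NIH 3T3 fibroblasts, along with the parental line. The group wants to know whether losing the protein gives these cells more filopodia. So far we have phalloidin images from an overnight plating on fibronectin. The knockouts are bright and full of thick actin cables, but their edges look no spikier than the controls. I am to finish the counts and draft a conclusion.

I cannot call this negative until I have varied the surface. On fibronectin, knockout fibroblasts can build excess stress fibers and focal adhesions without extra filopodia, yet form many filopodia where they grip poorly. Membrane tension from spreading may explain this, though that remains unmeasured.

So I will plate every line sparsely on bare glass and on poly-L-lysine, starting with 0.01% for 30 minutes and water rinses. Fibronectin, at 20 µg/mL for one hour, becomes my comparison. Holding serum constant, I will pilot 3, 6 and 18 hours and take the earliest time with all lines attached and parental spreading stable.

I will fix gently in prewarmed 4% paraformaldehyde for 20 minutes, stain with phalloidin, and measure filopodia number and length in unsaturated confocal projections. What matters most is the knockout minus parental difference on each surface, and how it changes between surfaces.

Vinculin staining will show whether those cables end in enlarged adhesions, and movies on the weak surfaces will separate growing filopodia from retraction fibers. Each conclusion I write will name its substrate.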